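How much does looking right prove? I have been reading about ageing fly mutants whose flight-muscle nerves keep or extend their branches while losing synaptic proteins. The routine stain sees only nerve membrane, so a search for shrinkage misses the decline.

Then there are zinc-finger protein preparations that fluoresce well and run at the correct size, yet produce no DNA-binding motif, for unknown reasons. I see no common mechanism, but both checks ask less of the sample than the real task does.

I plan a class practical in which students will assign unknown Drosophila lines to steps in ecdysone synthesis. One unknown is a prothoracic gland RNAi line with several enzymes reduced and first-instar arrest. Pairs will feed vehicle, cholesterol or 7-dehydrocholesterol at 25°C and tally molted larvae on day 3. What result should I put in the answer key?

The tally rewards the smallest visible advance, and undemanding checks lump partial function together with full function. A molted larva is my long branch or correct band, while further development is the missing test. I should expect most larvae to molt on either sterol, probably because RNAi spares enough enzyme to use the surplus. The class would confidently, and wrongly, diagnose poor cholesterol supply.

So the key must say that this molt does not locate the defect, and I must change the practical. I will add ecdysone and any late intermediates I can buy, and move scoring to day 5. Students will record the furthest instar and compare each precursor's third-instar fraction with ecdysone's. They will distinguish complete development on cholesterol, suggesting supply, from an abrupt step, marking the last limiting reaction, and a gradual climb, suggesting broad weakness. I expect the climb. Without late intermediates, I must also accept a block after 7-dehydrocholesterol as an answer.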